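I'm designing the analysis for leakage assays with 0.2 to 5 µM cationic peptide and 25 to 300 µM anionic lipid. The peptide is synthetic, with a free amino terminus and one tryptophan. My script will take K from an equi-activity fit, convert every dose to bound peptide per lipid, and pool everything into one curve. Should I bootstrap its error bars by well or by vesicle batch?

Look first at where the horizontal axis comes from: it is calculated from the very response you will plot against it. When an input is reconstructed from its own consequences, the curve can look coherent while its scale is wrong, and resampling cannot expose an error common to all the points.

For you, that shared input is K. Leakage can put it severalfold higher than tryptophan fluorescence does, despite good fits, conceivably because irreversible efflux and a peptide's environment are different things to count. Support is limited to one system, but if yours behaves similarly, your curve will shift toward too much bound peptide, especially at low lipid. Each bound molecule would look less effective than it is.

Bootstrap by batch, but replace that apparent K with measured binding. For each batch, make a dye-free grid covering your peptide and lipid ranges before any dilution, matched in buffer, temperature and time. Collect emission spectra at 280 nm excitation and remove the vesicle background. Have the script fit two log-normal bands, locking the free band's position and width to a buffer reference. Free peptide, F, is the reference concentration scaled by the ratio of free-band amplitudes. With total peptide P and lipid L, your axis becomes (P − F)/L, which must fall between zero and P/L. Interpolate across the grid, because K can vary non-monotonically with both P and L.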